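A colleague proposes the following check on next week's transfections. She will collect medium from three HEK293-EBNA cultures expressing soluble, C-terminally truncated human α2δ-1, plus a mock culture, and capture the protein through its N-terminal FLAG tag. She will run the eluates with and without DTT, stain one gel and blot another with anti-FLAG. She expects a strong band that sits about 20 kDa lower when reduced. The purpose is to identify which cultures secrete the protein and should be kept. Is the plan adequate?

Yes, the plan is adequate. The drop on reduction becomes a problem when someone uses it to decide whether α2δ-1 has been cut into α2 and δ. This secreted form shows the drop while remaining mostly uncleaved, so a claim about processing would need evidence that the main species loses its C-terminus and the matching mass.

Here the decision is simply which cultures secrete the protein, and the answer is the same whether the product has one chain or two. The N-terminal FLAG tag stays with the large species in either case, which makes it a suitable marker of expression. A FLAG-positive band of roughly the right size, absent from the mock, establishes identity, and the stained gel gives a fair impression of purity. A second antibody or a mass measurement would not alter the choice.

She should process equal volumes of medium, compare cultures in lanes treated alike, and record the product as secreted α2δ-1. Go ahead as written and keep the cultures that give a clear band.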